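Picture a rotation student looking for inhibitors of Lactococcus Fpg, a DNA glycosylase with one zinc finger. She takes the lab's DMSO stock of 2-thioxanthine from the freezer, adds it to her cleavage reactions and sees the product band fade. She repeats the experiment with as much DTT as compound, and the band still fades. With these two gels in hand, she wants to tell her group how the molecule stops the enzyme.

Her gels leave zinc-finger oxidation wide open. In DMSO, 2-thioxanthine can form a disulfide that attacks zinc-bound cysteines, while the pure thione is inactive even at 400 µM. Equimolar DTT may only halve the rate of damage, which an endpoint easily hides. So she should examine that stock by LC-MS and test fresh, DMSO-free reduced compound beside it. Then she should follow zinc release at 500 nm with the indicator PAR, comparing rates with no reductant, equimolar DTT and fivefold excess TCEP over compound. Release that tracks disulfide content and stops with TCEP supports oxidation.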